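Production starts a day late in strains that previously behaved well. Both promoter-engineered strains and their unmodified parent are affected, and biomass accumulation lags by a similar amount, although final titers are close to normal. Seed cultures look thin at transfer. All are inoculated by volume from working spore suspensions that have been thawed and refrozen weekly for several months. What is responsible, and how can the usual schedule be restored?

Repeated freezing and thawing has most likely reduced spore viability, so the same volume delivers a smaller live inoculum. That explains the thin seeds, shared lag and normal final titers.

- Prepare fresh spores from master stocks and freeze single-use aliquots in 20% glycerol at minus 80 °C.
- Count colonies from a thawed aliquot and inoculate by viable count, typically around a million spores per mL of seed medium.
- Confirm by growing old and fresh stocks side by side. If both lag at equal viable counts, check the seed medium batch, incubator temperature and shaking.

Meanwhile, start seeds a day earlier and transfer when they reach their usual density.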